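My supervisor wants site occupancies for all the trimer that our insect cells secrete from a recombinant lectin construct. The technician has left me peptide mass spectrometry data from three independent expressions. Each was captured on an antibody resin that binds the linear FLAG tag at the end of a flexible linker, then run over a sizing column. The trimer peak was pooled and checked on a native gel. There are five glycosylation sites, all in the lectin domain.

Seeing an antibody resin makes me pause over what it recognizes. When capture depends on a protein's conformation or glycans, it can pick out a subset with higher occupancy, even at sites nowhere near the epitope. In that case I would need material purified through a tag and by size before speaking for all secreted trimer.

Here the antibody binds a linear tag on a flexible linker, so it doesn't depend on the lectin's fold or sugars. This already is tag capture, and the sizing column has removed the monomers and dimers. The samples suit the question, and I can analyze them as they are.

For each of the five sites, I'll divide the glycosylated peptide signal by the combined glycosylated and unglycosylated signals. I'll do that separately for the three expressions and report each site's mean and spread as the estimate for secreted trimer. The legend will state that the protein was purified by FLAG capture and size exclusion. I should have it ready this afternoon.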